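# Remove the leucine tRNA gene from pESC-LEU before Bpa cross-linking

## The marker region is not inert

In budding yeast, a leucine tRNA gene in the LEU2 region of pESC-LEU greatly reduces incorporation of the photo-cross-linker p-benzoyl-L-phenylalanine (Bpa) at amber codons, a finding that rests on bench experience rather than a documented comparison. Blaming poor incorporation only on the chosen site, the Bpa supply or the engineered tRNA/synthetase pair overlooks the vector.

## Modify the backbone

Locate the tRNA3-Leu gene, which starts 463 nucleotides upstream of the LEU2 start codon. Inactivate it by removing the segment between the HpaI and SfoI sites. Both enzymes leave blunt ends, so the backbone can be religated directly.

For a workable expression construct, convert the Flag tag to 3×Flag and replace GAL1–10 with your amber-codon gene and its native promoter. Sequence the construct and introduce it into yeast with the tRNA/synthetase plasmid.

As starting conditions, grow cells at 30°C in SD medium with 0.5 mM Bpa to an A600 of about 1.0. Wash them, resuspend in ice-cold 2% glucose and irradiate half on ice at 365 nm for 15 minutes (54,000 J/m²). Compare the irradiated and unirradiated halves by Western blot. The modified vector supports cross-linking at many sites across different proteins in living yeast.

## Why it might help

The mechanism is unknown. Extra leucine tRNA might misread amber codons or interfere with the engineered tRNA. Alternatively, the deletion might alter LEU2 expression or plasmid copy number. It would help in pESC-LEU under either explanation, but under the second it might not transfer to other vectors.

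## Checking a different or failing system

Put one amber construct at a known contact site on otherwise identical stock and deleted backbones, then measure full-length protein with and without Bpa and cross-linking with and without UVA. Keep the deletion if it raises Bpa-dependent signal or lowers readthrough, skip it if both work equally, and troubleshoot the tRNA/synthetase plasmid, Bpa and lamp if both fail.

## Where this applies

The experience comes from multicopy pESC-LEU in Saccharomyces cerevisiae BJ5465 derivatives carrying the tRNA/synthetase plasmid pLH157. Other strains, other unnatural amino acid systems and other LEU2 vectors, including centromeric and integrated ones, are untested. Treat the tRNA gene as a possible problem there: look for it in the sequence, run the comparison and try removal first, using inverse PCR where restriction sites are unsuitable.

For Bpa work in pESC-LEU, delete the HpaI–SfoI segment before building your amber constructs.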